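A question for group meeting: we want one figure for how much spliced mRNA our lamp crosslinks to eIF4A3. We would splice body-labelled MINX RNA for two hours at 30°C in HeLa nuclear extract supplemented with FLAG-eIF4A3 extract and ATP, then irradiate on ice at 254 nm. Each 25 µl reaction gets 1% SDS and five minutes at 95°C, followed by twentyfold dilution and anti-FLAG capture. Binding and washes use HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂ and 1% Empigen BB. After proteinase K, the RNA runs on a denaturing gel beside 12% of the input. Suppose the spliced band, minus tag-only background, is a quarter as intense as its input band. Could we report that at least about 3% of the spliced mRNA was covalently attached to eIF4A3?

A quarter of a 12% input is 3%, so the arithmetic holds. I am comparing the same body-labelled species in both lanes, so its specific activity cancels. Since the claim is a lower bound, what matters is whether anything could inflate the recovered band.

My main worry would be noncovalent binding, because eIF4A3 clamps spliced RNA very tightly within the exon junction complex, and a tag-only control would not correct for that. But the clamp depends on folded protein, bound nucleotide and partner subunits, and five minutes at 95°C in 1% SDS should destroy it. Could it form again once the SDS falls to 0.05%? That would require refolding and reassembly in a twentyfold diluted mixture containing 1% Empigen BB, when deposition normally depends on splicing. I do not find that credible, and free eIF4A3 binds RNA too weakly to be a likely source of signal after those washes.

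Could the RNA be crosslinked to a neighbour, such as MAGOH or Y14, that comes down with eIF4A3? The same denaturation separates those proteins. RNA sticking to the beads or antibody is covered by the tag-only subtraction. Crosslinked precursor does not count either, since I am measuring the spliced band on a denaturing gel, and proteinase K leaves only a small peptide remnant that should barely shift it.

The remaining errors mostly run downward. Capture will be incomplete, some RNA may break or be lost during recovery, and anything crosslinked to endogenous, untagged eIF4A3 is invisible to anti-FLAG. These stop me from calling 3% the true efficiency, but they are compatible with a minimum.

I am therefore confident that we could report that at least about 3% of the spliced mRNA was covalently attached to eIF4A3 under these irradiation conditions, describing it as recovery after denaturing purification, uncorrected for losses.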